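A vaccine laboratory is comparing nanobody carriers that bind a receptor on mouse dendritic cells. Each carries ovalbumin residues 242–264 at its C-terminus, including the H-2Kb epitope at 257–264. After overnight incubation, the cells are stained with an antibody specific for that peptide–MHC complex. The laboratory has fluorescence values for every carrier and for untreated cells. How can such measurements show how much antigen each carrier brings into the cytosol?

Start from the ways a complex can form. After subtracting untreated cells, the signal is approximately

S = C + B,

where C comes through the cytosol and B bypasses it. Staining cannot distinguish them.

MHC-I generally needs a peptide's C-terminal anchor to be free. For C, the proteasome normally creates that end. A fusion stopping at residue 264 supplies it ready-made, so it may load from the medium despite its upstream extension. B can then be most of S. Controls reveal B, but only redesign removes it.

Now add n native residues after the anchor. With n of at least one, surface loading is blocked. With n from one to six, however, expect to lose C too, probably because the proteasome removes short tails poorly. Thus S approximates a usable C only when n is about seven or more, preferably 13–16. The procedure follows.

1. Retain the 15 native upstream residues, because an epitope joined directly to a linker may go unpresented. Extend the fragment to 242–277 or 242–280.
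2. Make a few other tail lengths too. The numbers come from one human HLA epitope on one antibody platform, and the mechanisms are inferred, so H-2Kb needs its own check.
3. Incubate cells with about 4 µM fusion for 3 hours at 4 °C and, separately, 18 hours at 37 °C. Cold stops uptake, exposing surface loading. Select the brightest construct that stains only when warm.
4. Require background signal from an escape-deficient carrier and from receptor-negative H-2Kb cells. TAP knockout should substantially reduce staining.
5. Add cognate T cells to cells given 0.2–1 µM fusion. Blocking the proteasome, ERAP1 or ER-to-Golgi transport should nearly eliminate activation while sparing responses to pulsed minimal peptide. Partial inhibition suggests that B persists. Read interferon-gamma, because drug toxicity distorts lysis.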